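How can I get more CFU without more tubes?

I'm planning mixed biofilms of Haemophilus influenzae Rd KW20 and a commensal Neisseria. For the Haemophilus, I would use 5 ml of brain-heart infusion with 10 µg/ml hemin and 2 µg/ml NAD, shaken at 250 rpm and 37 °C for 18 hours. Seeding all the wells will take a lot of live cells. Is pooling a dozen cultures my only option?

Raise the broth to pH 9.0 with NaOH, filter it, and add your supplements right before use. Expect around four times the CFU you would get from pH 7.5, so three tubes can replace your dozen. Use plate counts, as OD also registers dead cells.

The likeliest reason is that the base protects cells from the acid they release. I'd change my mind about that if a time course showed near-neutral counts holding steady while alkaline cultures just grew for longer. You would still get the extra cells, so start at 9.0.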